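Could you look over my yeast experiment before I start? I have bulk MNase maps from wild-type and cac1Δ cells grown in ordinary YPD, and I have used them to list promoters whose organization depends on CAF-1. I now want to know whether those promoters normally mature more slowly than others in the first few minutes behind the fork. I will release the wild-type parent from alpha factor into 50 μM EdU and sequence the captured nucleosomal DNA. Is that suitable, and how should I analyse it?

Only your wild-type parent will encounter EdU, and that settles the choice. Releasing cac1Δ into this dose can activate the checkpoint and derail S phase, so a mutant time course would call for a heavy-to-light isotope shift and CsCl gradients in both strains. Your mutant supplied only unlabelled maps, so go ahead as planned.

Fix closely spaced samples as the first origins fire. Digest with MNase, save some input from each digest, attach biotin to the labelled DNA by click chemistry, and capture it on streptavidin. Sequence both, and confirm that early captured reads cluster at origins.

To date each sample, take the one-sided distance from isolated origins that holds half the reads and divide by about 1.6 kb/min. Compare nascent and input peak strength for your listed promoters and for controls at similar distances from origins.

Concentrate on the earliest samples, since wild-type organization is mostly back within five minutes. EdU reaches DNA about three minutes old, whereas density separation would miss most of your window.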